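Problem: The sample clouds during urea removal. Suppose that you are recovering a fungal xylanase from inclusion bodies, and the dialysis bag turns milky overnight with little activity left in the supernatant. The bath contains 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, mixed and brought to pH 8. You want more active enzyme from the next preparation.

Check the final pH adjustment. Arginine free base takes weak phosphate to about pH 10–10.5, and reversing that rise can remove protection against aggregation, although this is not established for xylanases.

Set the phosphate to pH 8, add arginine, and split the buffer. Leave half untouched and return half to pH 8. Refold an aliquot in each, then compare turbidity and total activity at a single assay pH. If both fail, reduce the protein concentration or try other additives. Otherwise, adopt the untitrated buffer only if it recovers more activity.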